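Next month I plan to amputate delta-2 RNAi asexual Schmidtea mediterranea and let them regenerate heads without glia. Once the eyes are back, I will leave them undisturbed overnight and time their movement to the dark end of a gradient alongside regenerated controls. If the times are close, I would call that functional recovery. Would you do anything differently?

An arrival time taken after a quiet night comes from a nervous system that has had very little asked of it. Glia-depleted delta-2 knockdowns manage that task nearly as well as controls. After 20 minutes of shaking under direct light, they lag or fail, and controls do not. I would expect the same of your regenerates.

Keep your planned run as the baseline. Then shake both groups at 80 rpm for the full 20 minutes, with an LED 25 centimeters overhead and the water temperature steady. Time them again for five minutes after the same short transfer. Retest a few unshaken worms too, and verify that the new heads lack glia. Compare how much each group slows, keeping nonarrivals in the analysis as failures to finish.

If a gap opens, my money is on the missing glia, though I'd want evidence from outside the Notch pathway before dismissing delta-2's roles elsewhere. Call similar baseline times recovery of resting phototaxis, and claim more only if the regenerates also keep up after the challenge.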